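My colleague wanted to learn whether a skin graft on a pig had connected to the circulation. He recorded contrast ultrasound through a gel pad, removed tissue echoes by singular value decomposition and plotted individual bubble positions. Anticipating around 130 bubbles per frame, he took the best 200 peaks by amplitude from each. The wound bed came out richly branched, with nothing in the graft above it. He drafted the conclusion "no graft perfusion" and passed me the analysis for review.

That conclusion could label a living graft a failure. Selecting by amplitude favours the wound bed, and leftover clutter and noise probably take the spare places. A weakly echoing layer can therefore vanish even though 200 comfortably exceeds 130.

He should first process the same recording with unlimited detections and otherwise identical settings. Branching vessels in the graft, clearly above the speckle in the gel, would show that selection caused the blank. This behaviour is not well characterized across tissues, which makes his own comparison the deciding evidence.

Unlimited detection also lets false peaks through, so measurement needs further cleaning. He should register the frames before the decomposition, and high-pass any remaining tissue signal with a cutoff low enough to spare slow graft flow. Next he should subtract the intensity standard deviation of a representative vessel-free patch and separate the two flow directions. Only then should he localize, keeping tracks of at least 10 consecutive frames.

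The gel should end up almost clear. A graft that remains blank is "not reconstructed with these settings" until filtering, plane, sensitivity and perfusion have been examined.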